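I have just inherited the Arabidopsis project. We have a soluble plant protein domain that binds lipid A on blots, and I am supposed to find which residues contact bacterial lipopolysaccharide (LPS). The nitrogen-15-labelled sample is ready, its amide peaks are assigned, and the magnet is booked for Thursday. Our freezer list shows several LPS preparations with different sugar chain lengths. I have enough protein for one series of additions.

My instinct is to take the shortest, but rough LPS disperses badly and could make a binder look inactive, detergent or not. I will use smooth LPS, since its O-antigen helps keep lipid A dispersed.

I will begin at 0.1 mg/mL and aim for roughly 0.8, looking for small shifts that do not plateau. Each time, I must first divide peak heights by their starting values. Domain-wide fading, possible around 0.2–0.5 mg/mL, would suggest micelle binding and locate no site. The precedent is one bacterial transport system, so I will trust only shifts that cluster spatially.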